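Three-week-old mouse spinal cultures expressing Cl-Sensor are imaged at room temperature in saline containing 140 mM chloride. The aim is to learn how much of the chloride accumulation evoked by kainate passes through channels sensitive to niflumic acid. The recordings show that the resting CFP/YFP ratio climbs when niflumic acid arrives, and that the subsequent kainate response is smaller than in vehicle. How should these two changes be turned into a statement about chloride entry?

Start with the signal. Both chloride and protons quench YFP, so either can raise the ratio. Choosing protons simply because a channel blocker is present assumes that closing channels must reduce influx.

However, passive influx is approximately

J = g(Vm − ECl)/F,

where g is chloride conductance, Vm is membrane potential, ECl is chloride reversal potential and F is Faraday's constant. A drug can change both g and Vm. If it halves g but widens the driving force from 3 to 12 mV, influx doubles.

Setting J to zero and applying the Nernst equation, in millivolts, gives

[Cl]in = [Cl]out × 10^(Vm/59).

In this bath, equilibrium is about 9 mM at −70 mV and 13.5 mM at −60 mV. The procedure follows from these terms.

1. Separate resting from evoked flux. Record in tetrodotoxin and vehicle, add niflumic acid, and let the ratio settle. Measure kainate responses from that level.
2. Remove the supply, which is the key test. Repeat with gluconate replacing all but about 8 mM chloride. Loss of the rise supports influx, whereas persistence suggests pH or optical interference. Check with a pH indicator, because substitution can alter pH.
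3. Measure Vm in current clamp with blocker, kainate and both. If kainate reaches the same voltage, weaker excitation cannot explain its smaller response.
4. Establish the sign of Vm − ECl using gramicidin patches. Chloride-loaded cells whose ECl stays above Vm cannot gain chloride passively.
5. Change Vm independently with 20 mM potassium for one minute. A similar rise fits the explanation, although potassium also reduces KCC2 extrusion.
6. Score baseline, peak and recovery separately across several blockers, since extrusion also shapes the trace and no blocker is specific.

The equations show that this mechanism is possible, but direct evidence for it is thin. Test it by holding voltage constant during drug application and seeing whether the rise disappears.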